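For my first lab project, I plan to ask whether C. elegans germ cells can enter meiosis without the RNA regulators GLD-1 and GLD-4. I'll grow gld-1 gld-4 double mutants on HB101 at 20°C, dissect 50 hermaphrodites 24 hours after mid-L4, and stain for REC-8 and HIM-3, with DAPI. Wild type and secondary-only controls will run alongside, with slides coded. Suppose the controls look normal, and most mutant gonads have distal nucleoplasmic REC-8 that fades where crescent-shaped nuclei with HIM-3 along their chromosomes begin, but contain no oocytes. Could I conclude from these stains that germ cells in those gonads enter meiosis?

Let's start with what each stain tells us. Under the usual staining conditions, nucleoplasmic REC-8 marks cells in the distal proliferative zone. HIM-3 is a meiotic chromosome axis protein, and crescent-shaped DAPI staining reflects the chromosome clustering of early meiotic prophase. So we have the proliferative marker fading just where two different signs of meiosis appear, in the same order as in wild type.

Could we be fooled by the crescents? Mitotic or damaged nuclei can look lopsided, so DAPI alone would be weak evidence, but we would not expect those nuclei to have HIM-3 along their chromosomes. Could HIM-3 simply be misexpressed because we have removed RNA regulators? That would matter if we saw only diffuse signal or aggregates. Here it is loaded onto chromosomes as the nuclei reorganize. Background staining or wishful scoring is also unlikely to produce this pattern, given our normal controls and coded slides, and we see it in most of the mutant gonads.

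Now we come to the missing oocytes. Making an oocyte requires progression through pachytene and differentiation, well after meiotic entry. GLD-1 is needed for that progression, and female germ cells lacking it can enter meiosis, then return to mitosis and form a tumour. We therefore have no reason to expect oocytes even if entry succeeds. Entry is also biologically plausible, because the GLD-2 pathway, which promotes it in parallel with GLD-1, is still present. Our stains would not tell us whether the cells finish meiosis or enter at a normal rate, but our claim needs neither.

So yes, we could conclude that germ cells in those gld-1 gld-4 gonads enter meiotic prophase. There is little risk of misreading that combination of markers, and we can go ahead as planned.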